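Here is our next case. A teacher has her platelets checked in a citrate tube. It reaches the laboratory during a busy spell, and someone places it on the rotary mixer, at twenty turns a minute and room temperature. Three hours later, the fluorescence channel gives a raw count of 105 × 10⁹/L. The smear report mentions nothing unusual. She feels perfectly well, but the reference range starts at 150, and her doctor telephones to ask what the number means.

Tell the doctor that her count is probably normal, and ask for a new sample to be analyzed straight away.

Let's do the arithmetic. First multiply by 1.1 for the citrate dilution, which gives about 116. Then divide by one minus the fraction lost. You may have learned to allow 10–20%, and that would leave her below the range. But even a gentle mixer makes platelets stick together in citrate, and over three hours it roughly doubles the loss, to about 30%. So divide by 0.70, and you get about 165.

Why doesn't the smear reassure us? Because a rule that requires five platelets per clump overlooks smaller aggregates. Fluorescence counting won't recover those platelets either.

Report the 116, and call 165 approximate. People vary a great deal, and other analyzers or mixer speeds need checking with paired rotated and resting tubes.

For the redraw, EDTA is best unless her platelets clump in it, since mixing scarcely affects it. If you use magnesium sulfate, leave it standing, where it is stable. Rotate it, and you lose about a third again.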